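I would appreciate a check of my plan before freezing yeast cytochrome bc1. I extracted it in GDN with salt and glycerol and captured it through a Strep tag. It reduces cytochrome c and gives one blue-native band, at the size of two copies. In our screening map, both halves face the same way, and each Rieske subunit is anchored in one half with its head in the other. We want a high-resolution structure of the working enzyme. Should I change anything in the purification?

The Rieske subunits crossing between the halves tell you what this particle is. That arrangement belongs to the native bc1 dimer, and the enzyme needs it to function. Your two copies were assembled together in the mitochondrion.

Doubling becomes a concern when separate complexes stick together after extraction, as barrel assembly complexes can do in opposite orientations. In that case, including arginine from solubilization through elution can favor single copies. Your halves are interlocked and share a membrane orientation, and the gel shows nothing larger. Keep your buffers and proceed normally.

1. Solubilize fresh membranes in the cold with protease inhibitors, using the same ratio of GDN to protein, since it already preserves activity. Remove insoluble material by ultracentrifugation.
2. Bind, wash and elute from Strep-Tactin as before, keeping GDN in every buffer so that the enzyme stays soluble.
3. Run size exclusion in your usual buffer and salt with about 0.02% GDN. Leave out glycerol at this stage, because it reduces image contrast. Pool the center of the dimer peak.
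4. Check the subunits by SDS-PAGE and the assembly by blue-native PAGE. Repeat the cytochrome c reduction assay so that you know the batch you image is active.
5. Concentrate to the level that worked for your screening grids and freeze promptly. Try several blotting times, and collect from areas with thin ice and a good spread of views.
6. Pick the whole dimer as one particle. Refine without symmetry first, then apply C2 if the map supports it.
7. If the Rieske heads are blurred, use symmetry expansion and focused classification. They move during catalysis, so weaker density there is expected.

Build and report the complete dimer as the biological assembly.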